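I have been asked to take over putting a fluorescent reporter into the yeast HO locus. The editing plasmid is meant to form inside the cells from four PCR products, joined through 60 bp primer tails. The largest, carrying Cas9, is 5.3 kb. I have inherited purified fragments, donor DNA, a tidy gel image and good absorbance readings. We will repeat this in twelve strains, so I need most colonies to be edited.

What do those measurements tell me? Neither would notice a missing overlap on the Cas9 piece. Selection won't either, since the marker and origin can circularize without Cas9. That could cost me far more edits than occasional point mutations.

So I will first dilute each fragment and re-amplify it with roughly 20-mers sitting at its very tips. I mustn't use the original long primers, which would restore the sequence I am looking for. I'll run a no-template reaction and borrow a finished plasmid as a positive control.

A blank fragment lane beside a working control means I go back to the original template with a different enzyme, probably PrimeSTAR GXL, and test again. Two blank lanes mean the assay needs work. A band only proves that some ends survive.

Then I'll transform 50 fmol per plasmid fragment with 500–1000 ng of donor. Support for this explanation is limited, so I'll score edited over total colonies myself and see which junctions the unedited ones lack. Any plasmid we reuse gets sequenced.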